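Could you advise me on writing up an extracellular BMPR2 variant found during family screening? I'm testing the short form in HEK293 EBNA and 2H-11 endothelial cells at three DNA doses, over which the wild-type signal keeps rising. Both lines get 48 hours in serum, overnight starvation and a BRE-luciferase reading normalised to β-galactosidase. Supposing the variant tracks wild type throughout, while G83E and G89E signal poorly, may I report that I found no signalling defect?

Yes, you may. A normal-looking result is suspect when it comes only from production cells, since a variant that passes there can fail a reporter assay in another line. Your design already includes disease-relevant endothelial cells, with the same readout, schedule and serum, at doses that leave the response room to rise. Poor signalling from your controls would show that the assay detects defects, so no further experiment is needed.

Plot (variant − empty vector)/(wild type − empty vector) for each line and dose, describe the protocol, and report that no defect was detected under those conditions.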